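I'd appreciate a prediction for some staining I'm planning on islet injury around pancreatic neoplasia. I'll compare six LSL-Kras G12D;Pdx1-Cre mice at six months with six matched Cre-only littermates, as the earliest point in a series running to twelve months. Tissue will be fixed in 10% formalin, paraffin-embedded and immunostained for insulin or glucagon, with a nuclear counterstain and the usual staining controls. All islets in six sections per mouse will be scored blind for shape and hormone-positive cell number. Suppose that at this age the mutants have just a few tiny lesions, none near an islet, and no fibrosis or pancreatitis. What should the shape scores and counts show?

Islets around pancreatic neoplasia become distorted or depleted mainly when the tissue around them changes, as expanding ducts press on them, fibrosis encases them or inflammation reaches them. On your assumptions, none of that is happening at six months. A few tiny, distant lesions are also unlikely to release enough of any soluble factor to injure islets across the gland.

One route needs no nearby lesion. Pdx1-Cre acts in embryonic pancreatic progenitors, so many β-cells will themselves express Kras G12D. Could that deplete them directly? To change your result, it would have to kill them or restrict their growth enough to stand out against the considerable variation in islet size between sections and animals. But β-cells are quite resistant to oncogenic Kras expressed from its own locus, and these mice generally develop well-formed islets despite carrying the activated allele from before birth. Their early pathology lies in the acinar and ductal tissue. A subtle effect on endocrine proliferation would be unlikely to register in section counts from six mice per group, so it doesn't change my prediction.

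When you compare the groups, use the mouse as the unit, since islets from one animal are not independent. Both groups will contain some irregular profiles and small clusters where the section grazes an islet, and counts will range from a handful of cells to well over a hundred per profile.

I would expect mostly round or oval, smoothly outlined islets in both genotypes, with an insulin-positive core making up roughly 70–80% of cells and a glucagon-positive rim making up roughly 10–20%. Shape scores and both cell counts should be essentially the same in mutants and Cre-only littermates, giving you an uninjured baseline for the later ages.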